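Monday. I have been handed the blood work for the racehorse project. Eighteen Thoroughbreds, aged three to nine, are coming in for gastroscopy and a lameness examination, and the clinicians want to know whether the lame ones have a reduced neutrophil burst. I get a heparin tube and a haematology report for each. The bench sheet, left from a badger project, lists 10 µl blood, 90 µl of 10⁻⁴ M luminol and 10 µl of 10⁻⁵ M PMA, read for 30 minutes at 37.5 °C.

The mixture works out to about 0.9 µM PMA, which is fine. The duration is what I must change. Badger blood crests within 10–15 minutes, while horse blood in this mixture should crest around 50–60. With the old sheet I would collect eighteen upward slopes and be unable to distinguish a reduced burst from a delayed one.

I will rewrite it to say "every 5 minutes, 90 minutes minimum", with tubes kept dark, buffer controls alongside, and a start within 30 minutes of the needle. I cannot treat the peak time as settled, since little equine work backs it. I will plot the first few horses as they run and carry on if the top value is among the latest points.

I should also fix the analysis now. My primary test will use readings divided by neutrophil count, in a mixed model with autoregressive errors and an intercept varying by horse. I will check age by BIC. Even if the lame horses come out lower, I cannot attribute that to stress, because they may also have ulcers and we are not measuring cortisol.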